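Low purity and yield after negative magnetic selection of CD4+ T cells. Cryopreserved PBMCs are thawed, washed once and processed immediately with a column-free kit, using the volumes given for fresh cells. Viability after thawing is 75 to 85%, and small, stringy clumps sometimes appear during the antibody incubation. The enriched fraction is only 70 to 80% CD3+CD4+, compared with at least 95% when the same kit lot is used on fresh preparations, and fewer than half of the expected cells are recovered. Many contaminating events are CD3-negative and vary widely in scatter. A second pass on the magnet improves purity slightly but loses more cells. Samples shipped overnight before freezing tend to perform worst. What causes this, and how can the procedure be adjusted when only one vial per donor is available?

DNA from dying cells is probably trapping T cells, while dead cells and debris escape depletion. Overnight shipping adds degrading granulocytes, worsening both.

1. Thaw quickly, dilute into warm medium and wash twice.
2. Incubate with 100 µg/mL DNase I for 15 minutes at room temperature, with calcium and magnesium present and no EDTA.
3. Wash into separation buffer, strain at 40 µm and recount. Use the kit's cell concentration and minimum volume, dosing for total cells, including dead ones.
4. Use one magnet pass and assess purity among live singlets.

Trial this on a spare shipped sample, staining for viability, CD15 and CD14. Mostly dead contaminants call for dead cell removal, whereas live myeloid cells favor sorting live CD3+CD4+ cells directly, which is also the best fallback for your worst vials.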